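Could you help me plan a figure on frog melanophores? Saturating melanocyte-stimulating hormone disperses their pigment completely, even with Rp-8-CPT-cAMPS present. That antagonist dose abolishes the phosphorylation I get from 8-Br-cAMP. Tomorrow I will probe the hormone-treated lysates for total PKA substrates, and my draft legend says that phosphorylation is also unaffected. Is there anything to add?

Plan for partly reduced phosphorylation, and hold the legend until you have measured it. Complete dispersion may need only a fraction of the available PKA activity, while your blot sums many pools that need not share that reserve.

Run hormone and analog at doses giving comparable bands, each with and without antagonist, alongside basal controls. Calculate the loss as 1 − (inhibited rise over basal)/(control rise over basal). Then titrate hormone for both dispersion and phosphorylation, since saturation can hide reduced sensitivity. I am extrapolating from sparse mammalian evidence, so let those curves settle the magnitude.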